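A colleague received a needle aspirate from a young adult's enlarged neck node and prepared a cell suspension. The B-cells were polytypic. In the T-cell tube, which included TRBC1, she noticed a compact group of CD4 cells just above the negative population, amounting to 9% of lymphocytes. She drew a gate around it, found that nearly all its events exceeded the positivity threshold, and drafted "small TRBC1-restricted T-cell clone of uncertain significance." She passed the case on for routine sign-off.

Signing this draft would give the patient a clone that nobody has demonstrated, and an isoform that may be wrong. With TRBC1 alone, false dim subsets are common in both CD4 and CD8 cells, including in benign specimens. The near-total positivity adds nothing, because the gate was drawn around that very signal. Even true neoplasms that stain dimly for TRBC1 often prove to be TRBC2-restricted.

The case should be reworked as follows.

1. Delete the gate and exclude γδ cells, which this test cannot assess. Seek a distinct population using CD2, CD3, CD4, CD5, CD7, CD8 and CD26.
2. Stain the remaining suspension with those markers plus TRBC1 and TRBC2 in a single tube. Acquire at least 200 events in the new gate and plot the isoforms against each other.
3. Inspect the background T-cells. They should form two clear groups, with TRBC2:TRBC1 near 1.3 for CD4 cells and 1.8 for CD8 cells.
4. Calculate the same ratio for the suspect population. Below 0.18 indicates TRBC1 restriction, and above 5.7 indicates TRBC2 restriction. The evidence behind these limits is narrow, so check them on our reactive nodes.
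5. If surface CD3 or TRBC is dim or missing, repeat the stain after permeabilisation. Report cells lacking both isoforms as showing aberrant loss.

If restaining is impossible, the report should read: "A TRBC1-dim subset represents 9% of lymphocytes. It may reflect a staining artefact and is indeterminate for clonality. Dual TRBC1/TRBC2 assessment is recommended." The dim events should not be assigned to either the positive or the negative percentage.

We should not call the subset polyclonal either, since a small clone could lie within it. If the node remains clinically worrying, TCR gene rearrangement testing or Vβ analysis offers another route. Her original wording becomes an option only once restriction is shown and the phenotype and clinical picture fit.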